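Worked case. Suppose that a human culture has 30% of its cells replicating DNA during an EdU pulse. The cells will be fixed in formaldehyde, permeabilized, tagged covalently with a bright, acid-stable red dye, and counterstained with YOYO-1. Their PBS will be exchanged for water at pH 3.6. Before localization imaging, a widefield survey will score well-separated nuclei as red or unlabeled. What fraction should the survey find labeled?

The procedure includes a sudden change of medium, which can deform a specimen in spite of fixation. This particular change removes roughly 40% of nuclear volume within ten minutes, by an unknown mechanism. Where sizes or spacings are wanted, the pH should be lowered over several hours with glucose oxidase.

To mislead, though, contraction must alter the quantity being reported, and the survey reports only whether each nucleus carries a label. A shrunken nucleus is still one nucleus, and its dye remains attached to its DNA. Neither the labeled count nor the total changes. Exchange the solution as planned, score a few hundred nuclei, and expect about 30% to be red, within sampling error and without any correction.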